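Only a small patch of a motor-coated bead can reach the microtubule beneath it. Held in an optical trap, I read, the bead can pull one way repeatedly despite carrying opposing motors, probably because it cannot turn. Letting it tumble can reverse the answer. Repetition may just resample one stuck arrangement.

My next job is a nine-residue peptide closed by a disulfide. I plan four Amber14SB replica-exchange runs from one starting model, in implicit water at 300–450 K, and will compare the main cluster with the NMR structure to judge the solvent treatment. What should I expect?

My runs resemble successive pulls, with nothing to ensure a tumble between them. I expect agreement, possibly on a wrong fold. In head-to-tail rings, the need to flip neighbouring ψ angles together can trap Amber14SB repeats even at 455 K, so agreement doesn't convict the solvent. For my disulfide ring, that is only a suspicion.

A bead tumbles once released, but a restarted peptide faces the same barriers. I'll therefore look for two-way ψ transitions and raise the ceiling alone, which should shrink a trapped cluster at 300 K. Separately, I'll try simulated tempering and Amber96 ψ parameters. For the structure itself, I'll cluster equal numbers of frames from different protocols, since the native fold tends to reappear while the false ones change.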